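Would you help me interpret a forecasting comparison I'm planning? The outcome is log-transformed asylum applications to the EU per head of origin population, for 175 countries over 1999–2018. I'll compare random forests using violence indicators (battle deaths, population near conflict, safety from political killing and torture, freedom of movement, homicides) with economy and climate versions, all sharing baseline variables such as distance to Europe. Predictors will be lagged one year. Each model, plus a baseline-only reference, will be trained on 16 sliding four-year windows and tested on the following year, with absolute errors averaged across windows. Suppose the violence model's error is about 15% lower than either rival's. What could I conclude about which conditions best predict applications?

I find it useful to follow one person into the dataset. She faces a threat, decides to leave, perhaps waits in a neighbouring country, and eventually files an application in Europe. Does last year's violence still describe her circumstances when she is counted? Her journey may take weeks or years, but conflict and repression usually persist, so a one-year lag should capture much of the signal. Economic conditions persist too. A drought acting slowly through lost income or conflict could get less credit, which limits causal interpretation but leaves the forecasting comparison fair.

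Then I wonder whether she and others displaced after the Arab Spring could carry the entire result. In raw totals they might, but here each country counts once per year, the outcome is a logged rate, and the errors are absolute. There are about 2,800 test predictions covering 2003 to 2018. As a rough estimate, ten affected countries over seven years supply 70 of them, or 2.5%. To produce the whole 15% advantage, each would have to improve by about six times the rival model's overall average error. That seems unlikely. About half the test years also precede any post-uprising predictor data, and the sliding windows prevent later events from influencing those forecasts. The episode could enlarge the margin, which the yearly errors will show, but I doubt it would create it.

I would conclude that, among the indicators tested, violence and repression best predict next-year asylum application rates to the EU over this period, provided that model also beats the baseline-only reference. Its advantage is about 15% in absolute error on the log scale, which is not the same as 15% in applicant numbers. I would describe it as predicting application levels across countries, without claiming that it anticipates sudden surges or that economic and climate conditions play no causal part.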